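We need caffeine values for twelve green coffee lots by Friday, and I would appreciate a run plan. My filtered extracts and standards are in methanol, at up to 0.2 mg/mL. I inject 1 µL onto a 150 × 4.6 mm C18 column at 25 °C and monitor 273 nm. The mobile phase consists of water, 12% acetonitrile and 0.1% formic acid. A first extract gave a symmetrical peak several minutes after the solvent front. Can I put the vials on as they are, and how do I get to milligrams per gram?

Yes, run them as they are. A microlitre of methanol deserves suspicion when a protonated base, such as nicotine, is held on the column by a dilute chaotropic anion, such as 5 mM hexafluorophosphate. Peaks can then distort and vary between injections despite the tiny volume. Your mobile phase contains no such salt, and caffeine is essentially uncharged in dilute formic acid. It is retained by ordinary partitioning, with no dependence on a counterion.

The usual volume reasoning therefore applies. Your column holds roughly 1.5 mL of liquid, so the injection is about 0.07% of the void volume and is quickly diluted.

1. Equilibrate the column until the pressure and baseline settle, then inject a methanol blank to check that nothing elutes at the position of caffeine.
2. Run your routine suitability injections with a middle standard, and apply your normal limits for area precision, retention time and tailing.
3. Inject at least five methanolic standards spanning the expected concentrations, all at 1 µL. Fit a straight line to area against concentration and inspect the residuals.
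4. Run the coffee extracts, preferably two independent preparations per lot. Add a check standard after every ten injections and at the end to reveal drift.
5. Confirm that caffeine is resolved from its neighbours, since green coffee is rich in chlorogenic acids. Allow late components to wash out before the next injection.
6. Carry one spiked portion through the extraction to check recovery. Dilute any extract above the top standard with methanol and repeat it.
7. Calculate the content as c × V × D/m, where c is the measured concentration in mg/mL, V is the extract volume in mL, D is the dilution factor and m is the coffee mass in grams.

Report each lot's mean and say whether it is corrected for moisture. Exchanging the solvent or adding salt would only cost you time.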